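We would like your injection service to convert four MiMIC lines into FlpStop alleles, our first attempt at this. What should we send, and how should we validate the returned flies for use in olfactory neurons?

Send the four MiMIC stocks and the FlpStop donor plasmid, pFlpStop-attB-UAS-2.1-tdTom, available from Addgene. About 50 µg of sequence-verified, endotoxin-free DNA at 0.5 to 1 µg/µl is a sensible amount. Ship two or three healthy vials per line, with stock numbers, chromosomes and balancers, and specify that the order includes phiC31 integrase crosses, screening for loss of yellow+ and balancing. First check that each gene is expressed in your neurons and each MiMIC sits in a coding intron shared by all relevant isoforms, preferably early in the gene.

Request five or more independent exchange lines per gene if possible, because the cassette enters in either orientation. PCR across both junctions and sequence the products to identify each. The non-disrupting orientation is your conditional allele, but keep a disrupting line too, as it shows how strong a mutant you can expect.

Test both over a deficiency or known null. The non-disrupting allele should behave like a wild-type copy, while the disrupting one should reproduce the null phenotype and reduce transcript downstream of the insertion. If it is weak, try another intron or cell-specific CRISPR.

Next, combine the conditional allele with a null, UAS-Flp, a GFP reporter and your driver, such as Orco-GAL4 for most sensory neurons or GH146-GAL4 for many projection neurons. Inversion turns on UAS-tdTomato, so count the fraction of GFP cells that are red in five to ten animals, looking in the antenna for sensory cell bodies. Include no-Flp controls, and flies with a wild-type copy in place of the null. Red reports inversion only, so confirm loss by antibody, RNA in situ or physiology.

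Treat the red fraction as a lower bound, since a good allele can stay dark in some cell types, possibly because a silent host gene silences the reporter too. Before discarding a dark line, cross it to nSyb-GAL4 with UAS-Flp, where red in other neurons shows that the cassette works, and test your driver and Flp with a proven allele.

Orco-GAL4 starts late in pupal development, so existing protein may linger. Compare young and week-old adults, or use the earlier pebbled-GAL4 for wiring questions. Build the driver and null stocks and order the controls while you wait, and keep Flp out of your conditional stocks, since germline inversion is permanent.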